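A mutation aimed at one property of a protein often damages another, because both depend on the same structure.

The Rev protein of a horse virus carries RNA out of the nucleus. A mutation used to stop Rev molecules associating also disrupts their nuclear localization. Export then fails even for RNAs that need little association, exaggerating its importance.

Similarly, immunologists identify antibodies against a gap in HIV's sugar coat by filling it through mutation. One such mutation also blocks antibodies against a neighbouring site, so these too are counted as recognising the gap.

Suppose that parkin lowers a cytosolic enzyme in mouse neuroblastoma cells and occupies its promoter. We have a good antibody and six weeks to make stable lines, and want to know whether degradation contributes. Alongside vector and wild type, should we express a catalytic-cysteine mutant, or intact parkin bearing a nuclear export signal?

The first option alters a residue in a protein with two jobs, and so risks both. Ligase activity corresponds to Rev association or the sugar gap, and repression to the unintended casualty. Recovery of the enzyme would suggest degradation even if control were wholly transcriptional.

In human glioblastoma cells, parkin C431S does impair repression of cyclin mRNAs. That is grounds for suspicion in mouse cells, so choose relocation. Whereas Rev needs its location restored, parkin is displaced deliberately.

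Put the signal at the N-terminus, verify nuclear depletion, match wild-type abundance, and check that any mRNA repression disappears. From normalized bands, calculate R = (vector − fusion)/(vector − wild type). A value near zero supports transcriptional control, unless degradation is nuclear. A value near one suggests cytoplasmic degradation, which should be confirmed by measuring half-life.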